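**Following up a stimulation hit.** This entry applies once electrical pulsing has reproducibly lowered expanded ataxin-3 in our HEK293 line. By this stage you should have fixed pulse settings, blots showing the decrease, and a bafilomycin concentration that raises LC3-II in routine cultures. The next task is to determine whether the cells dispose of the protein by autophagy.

1. Recheck bafilomycin in pulsed ataxin-3 cells. Pulsing can abolish most of the drug's LC3-II signal, so routine cultures may reassure you falsely. Evidence is still slim, and our line may be unaffected.

2. Run sham and pulsed dishes, each with drug or vehicle, so that both conditions have a baseline.

3. Pulse during hours five and six of a six-hour exposure, without washout, so that drug removal cannot explain a change.

4. Lyse all dishes as the last pulse ends. Markers could accumulate again during recovery and make the block look intact.

5. Quantify LC3-II against a loading control. Do not rely on p62 alone, as it responds less.

6. Confirm a drug-induced rise in sham dishes, then divide the drug-induced rise in pulsed dishes by it. A result far below one, allowing for replicate spread, fails validation.

7. Count persistent ataxin-3 loss against autophagy only after validation passes. Otherwise, examine viability, lysosomal acidity and drug stability, because falling LC3-II has several possible causes and does not prove autophagic clearance.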